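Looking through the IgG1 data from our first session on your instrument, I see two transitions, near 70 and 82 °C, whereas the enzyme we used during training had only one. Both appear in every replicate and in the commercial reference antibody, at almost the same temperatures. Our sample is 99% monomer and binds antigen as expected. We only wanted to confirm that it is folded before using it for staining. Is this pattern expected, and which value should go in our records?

Yes, that is the normal pattern for a folded IgG1. An antibody has several domains that unfold at different temperatures, whereas many enzymes melt as a single unit. The transition near 70 °C is usually the CH2 domain, often overlapping with the Fab, and the one near 82 °C is usually CH3. A particularly stable Fab can contribute to the upper transition instead, but you don't need to assign them for your purpose.

Record both values, as Tm1 and Tm2, each with the mean and standard deviation of your replicates. If your records allow only one number, use the one near 70 °C and label it as the first transition, since an average of the two has no physical meaning. Note the buffer, pH, concentration, heating rate and reference antibody values too, and save the curve for comparison with future lots. CH2 in particular melts earlier at acidic pH, so a different buffer can move that value without anything being wrong.

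With a matching reference, 99% monomer and the expected antigen binding, you have ample evidence that it is folded and can go ahead with your staining.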